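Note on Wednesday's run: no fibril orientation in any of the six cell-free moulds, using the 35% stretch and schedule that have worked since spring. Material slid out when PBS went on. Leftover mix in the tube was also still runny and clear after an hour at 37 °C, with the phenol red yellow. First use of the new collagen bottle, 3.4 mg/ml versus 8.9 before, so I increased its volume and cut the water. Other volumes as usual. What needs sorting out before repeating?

I need to fix the neutralisation. Yellow phenol red and a runny leftover mean the mix stayed acidic and never gelled. The new stock takes about 2.6 times the volume, bringing in more acid, and I didn't increase the base. The stretch and schedule can stay.

1. Check the new bottle's solvent, acid concentration and neutralisation instructions. If the acid is the same, about 2.6 times the NaOH previously needed for the collagen is my starting estimate.

2. Recalculate the recipe, keeping 10x buffer at a tenth of the final volume and taking the extra base out of the water. If it won't fit, I need stronger NaOH or a more concentrated stock.

3. Titrate a small batch on ice, mixing after each addition, to pH 7.2 to 7.6 on narrow-range paper. Record the base volume on the bottle.

4. Warm 100 to 200 µl at 37 °C for the usual time. It should turn cloudy and stay put when inverted.

If it remains runny at neutral pH, I'll check whether this is pepsin-treated collagen, which sets more slowly, and allow 60 to 90 minutes before trying another lot. Once it gels, I'll confirm attachment and alignment in one mould before repeating all six.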